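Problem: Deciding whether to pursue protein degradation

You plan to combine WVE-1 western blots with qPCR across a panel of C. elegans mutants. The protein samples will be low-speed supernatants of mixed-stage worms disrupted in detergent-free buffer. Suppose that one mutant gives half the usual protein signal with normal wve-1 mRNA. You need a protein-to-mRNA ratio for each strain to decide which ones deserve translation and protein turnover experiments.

Each of these bands comes from the WVE-1 that the worms contained, minus whatever the centrifuge removed. The removed portion is large and varies by genotype, even after ten minutes at 1,000 rpm. In unc-40 nulls it can exceed half, and the supernatant can suggest a substantial loss although whole adults have slightly more WVE-1 than wild type. Dividing such a signal by mRNA carries the error forward and makes it look like faster degradation or poorer translation.

Replace the protein measurement before choosing strains.

1. Grow each strain again, with stages matched, and divide each harvest between RNA and protein preparation.
2. Homogenize the protein portion and retain some uncleared. This input supplies the numerator of your ratio.
3. Centrifuge the remainder at your usual settings. Suspend the pellet in buffer to the volume of the recovered supernatant.
4. Boil in SDS, then blot equal volumes of input, supernatant (S) and pellet (P) for WVE-1 and a soluble control. Make sure that P + S accounts for the equivalent input.
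5. Find p = P/(P + S). The supernatant-based protein-to-mRNA ratio is off by a factor of (1 − p_mutant)/(1 − p_wild type).
6. If the soluble control shifts too, or a new preparation gives a different answer, suspect unequal breakage. Start by trying tighter staging and more complete homogenization.
7. Divide the normalized mutant-to-wild-type input ratio by the mutant-to-wild-type mRNA ratio.

Do not drop a strain merely because it pellets more WVE-1. Both changes can occur together, as they do in ced-10(n1993), which also has less of the protein overall.

Take a strain forward to translation and turnover experiments if its uncleared protein-to-mRNA ratio is reproducibly low. If that ratio is normal and the missing signal is in the pellet, remove the strain from the degradation list.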